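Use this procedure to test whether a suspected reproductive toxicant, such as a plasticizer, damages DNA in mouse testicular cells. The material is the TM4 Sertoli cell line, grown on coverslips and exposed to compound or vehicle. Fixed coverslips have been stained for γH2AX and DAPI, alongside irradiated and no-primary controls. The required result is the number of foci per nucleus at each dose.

Score the entire DAPI outline in this assay. That region comes into question in spermatids, where anti-γH2AX may bind the acrosome lying against the nucleus. Such binding is unproven, and reports on round spermatids conflict. If your project moves on to spermatids, test for it with an acrosome marker, since no-primary and sex-body controls cannot expose it, and mask only at stages with overlap. Sertoli cells never form an acrosome, so the standard procedure applies here.

1. Inspect the controls. The irradiated coverslip should show clear foci, which establishes that the staining worked. The no-primary coverslip should be dark, which shows that autofluorescence and secondary antibody background are low.
2. Code the coverslips and choose fields in the DAPI channel. This keeps visible damage from influencing which cells you sample.
3. Acquire confocal stacks at about 0.3 µm spacing with fixed, nonsaturating settings. Close spacing lets you follow a focus between planes, and fixed settings keep doses comparable.
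4. Segment each complete nucleus. Keep its rim, because trimming would remove real chromatin and any foci in it.
5. Start with a threshold of twice the nucleoplasmic background across two planes. Calibrate it on untreated and irradiated cells, then hold it constant so that every dose is judged alike.
6. Count foci through the stack, because projections can merge separate spots. Record uniformly bright nuclei separately, as their foci cannot be resolved.
7. Summarize each independent culture before comparing doses, because cells sharing a coverslip are not independent replicates.
8. Verify any increase with a second γH2AX antibody and a comet assay. The histone mark is a cellular response to damage, whereas the comet assay tests for the breaks themselves.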